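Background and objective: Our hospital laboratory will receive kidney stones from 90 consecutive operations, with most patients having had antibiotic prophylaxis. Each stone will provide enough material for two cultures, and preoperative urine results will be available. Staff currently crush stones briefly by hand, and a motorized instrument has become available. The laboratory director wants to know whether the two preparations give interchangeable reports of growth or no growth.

Analysis: The primary outcome will be the paired difference in positivity, because high overall agreement can conceal misses that all fall on one side. Heavily colonized stones should grow either way. Near the plating limit of 100 CFU/mL, however, incomplete release can erase a positive, and brief bead beating is expected to free more organisms than it kills.

Portions of matched mass will be randomized to hand grinding or one 15-second cycle with metal beads at about 8,000 rpm, each in 1 mL of buffer. We will plate 10 µL each on blood and MacConkey agar, incubate at 37°C in 5% carbon dioxide for 48–72 hours, and identify all growth.

With b stones positive only by beating and c only by grinding, the gain is (b − c)/90. We will use the exact McNemar test. If c is zero, the two-sided P value is 2 × 0.5^b, which is significant from six disagreements.

Each disagreement will be reviewed against colony counts, portion weights, blanks and urine species. Grinding time will be recorded, since existing evidence is limited and thorough grinding might narrow the gap.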